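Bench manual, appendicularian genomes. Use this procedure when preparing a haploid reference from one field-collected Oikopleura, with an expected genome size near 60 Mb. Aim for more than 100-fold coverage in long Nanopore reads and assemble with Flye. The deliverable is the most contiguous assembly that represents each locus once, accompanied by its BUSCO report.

1. Run purge_dups, and finish here if duplication and contiguity are acceptable. Further rounds cost computing time and reads.
2. If many haplotigs (spare allelic contigs) remain, align reads to the unpurged assembly with LAST and last-split. Including the haplotigs lets their reads be assigned uniquely.
3. Exclude those reads and restart Flye. This step matters most, because purging by itself cannot reconstruct contigs.
4. Cycle until purge_dups flags nothing, revisiting its cutoffs as depth declines. Expect flagged haplotigs to run out, usually with longer contigs in the early cycles.
5. Archive every cycle, because an intermediate one may best balance contiguity and few duplicated BUSCO genes. Select on that balance, disqualifying appreciable drops in completeness.
6. Score the selection against the re-purged, unjoined first draft, and keep the draft unless it is beaten. We recommend cycling without any head-to-head evidence against re-purging plus joining.
7. Map the complete read set, because BUSCO can overlook lost repeats. Restore affected reads where joins are unspanned or depth newly reaches twice the diploid level. If neither occurs, release the assembly.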